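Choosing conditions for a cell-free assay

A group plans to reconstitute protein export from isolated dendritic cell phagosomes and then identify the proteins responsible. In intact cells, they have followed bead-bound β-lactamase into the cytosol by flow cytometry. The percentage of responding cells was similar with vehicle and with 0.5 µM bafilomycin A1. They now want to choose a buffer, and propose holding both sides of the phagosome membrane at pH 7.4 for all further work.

That choice assumes export works at neutral pH. Bafilomycin can leave enough acidification to trigger escape even at this dose, so the proposed system might export nothing. Findings differ between laboratories, and the cells should be checked first.

Feed them matched ovalbumin-coated pHrodo beads, with untreated, vehicle and bafilomycin groups. Throughout the chase, stain external beads with antibody on ice, exclude them, and immediately analyse the live, chilled cells. Calculate the residual response as (drug signal − starting signal)/(vehicle signal − starting signal). Actual pH values require calibration with ionophores in known buffers.

Next, measure export with vehicle, bafilomycin and ammonium chloride in parallel. Keep the base present at the lowest concentration that flattens the pH signal, and confirm that the reporter still works.

If export survives verified neutralisation, a neutral buffer is reasonable. If only the base blocks it, include mildly acidic luminal conditions when developing the assay. Test a range, because no threshold is known, and retain a neutral condition, because the base also swells compartments and alters trafficking.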